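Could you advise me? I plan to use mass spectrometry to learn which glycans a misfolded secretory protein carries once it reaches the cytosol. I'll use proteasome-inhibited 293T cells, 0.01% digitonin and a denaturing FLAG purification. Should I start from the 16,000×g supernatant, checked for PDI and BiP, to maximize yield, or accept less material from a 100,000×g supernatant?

You will be labelling everything in one tube as coming from one place. If the collection also sweeps up something adjacent, its properties get attributed to your target. People measuring delivery into epithelial sheets face this when cytometry counts cells lying on top as members, although the barrier beneath tests intact.

Your equivalent is cargo in transport vesicles. Denaturation will release it into your purification, so you could report glycans as cytosolic that never left the secretory pathway.

Use the second preparation. Vesicles remain after 16,000×g even with no detectable PDI or BiP, because those markers chiefly report ER rupture. The apparent yield is thus an upper bound on the free protein extracted. Clear the extract at 100,000×g for 30 minutes at 4°C, and verify that Hsp90 remains while the vesicle marker ERGIC-53 goes. Before denaturing, treat an aliquot with 0.3 mg/ml trypsin for an hour at 4°C without detergent. Your protein should disappear if it is free.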